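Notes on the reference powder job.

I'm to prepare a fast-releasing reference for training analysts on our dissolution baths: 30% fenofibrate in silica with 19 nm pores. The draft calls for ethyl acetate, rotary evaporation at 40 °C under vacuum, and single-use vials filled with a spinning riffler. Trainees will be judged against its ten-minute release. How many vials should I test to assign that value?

Uneven sampling would be the obvious worry, but the riffler takes care of dividing the powder.

Further upstream, though, the draft treats solvent removal as mere drying, when it is also the period in which a dissolved substance settles into a carrier. Lower temperature generally means earlier saturation, and so part of the substance probably turns to crystals before it can be adsorbed.

For my reference, that means some crystalline fenofibrate and a markedly low ten-minute value. Every vial would share the fault, so replicates could agree beautifully. I'd have assigned a precise number to a powder that isn't the fast standard we need.

The vial count must therefore wait for a change of method. Fenofibrate should go into silica from solvent boiling at atmospheric pressure. I'll run vented at about 50 rpm and 77 °C until the liquid disappears, and only afterwards apply vacuum, below 10 mbar for 30 minutes. The loading can stay at 30%. Once I've checked residual solvent, calorimetry and diffraction, I'll test six vials of that hot-made batch as a pilot, and let their spread set the final number.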